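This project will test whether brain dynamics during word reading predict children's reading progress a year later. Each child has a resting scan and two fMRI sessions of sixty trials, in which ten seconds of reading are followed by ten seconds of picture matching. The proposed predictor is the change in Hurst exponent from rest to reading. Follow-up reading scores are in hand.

Short, phase-locked BOLD segments, once joined, generally yield a higher exponent than their intact run, approaching that of similarly segmented rest. A change score against an uncut scan would therefore mix reading with processing, making any prediction hard to interpret.

We will join ten-second segments from each phase's onsets in order. Rest will be cut into equally long segments, shuffled and matched in total length.

For detrended fluctuation analysis, each demeaned series will be cumulatively summed and quadratically detrended in windows of size s. Root-mean-square residuals will be averaged over each child's available sessions. H will be their log-log slope against s, over small scales straight in all conditions.

Predictors will be reading minus segmented rest, and reading minus matching, in prespecified regions, because global means can mask regional contrasts. These will enter a cross-validated regression on reading progress as indices of short-scale structure.

Evidence for the rise is limited, so we will measure it against intact runs, also refitting those over the same scales. As an untested additional control, we will cut rest using the task's timing.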